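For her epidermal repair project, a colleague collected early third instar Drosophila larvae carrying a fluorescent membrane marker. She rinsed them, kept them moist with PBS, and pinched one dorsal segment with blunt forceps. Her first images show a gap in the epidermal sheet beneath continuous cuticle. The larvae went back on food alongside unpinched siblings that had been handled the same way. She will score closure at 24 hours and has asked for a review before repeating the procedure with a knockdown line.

The cuticle is continuous over the gap, so these wounds do not open the body cavity. Her handling in PBS is appropriate.

The surrounding liquid becomes a concern when a needle passes through the body wall of a larva this age. The animal is under internal pressure, and in an aqueous drop its gut and fat body often escape through the hole. That procedure is better done under mineral oil, followed by ten minutes in the oil on ice. A pinch that damages only the cells beneath the cuticle gives the organs no exit. Oil has no established benefit for such an injury, and she has no reason to add it.

She should go ahead with the knockdown line as planned, using the same forceps, segment and pinch duration for each genotype. As usual in this assay, any larva whose cuticle is accidentally torn should be set aside. She should keep the unpinched siblings, include a pinched genetic control, and score the 24-hour images without knowing which line they came from.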